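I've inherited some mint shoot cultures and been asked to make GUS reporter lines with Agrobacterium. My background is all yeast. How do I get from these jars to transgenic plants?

You'll infect cut tissue, then regenerate shoots under selection. Allow about six months.

First multiply your stock and test regeneration, which varies between mints. Try young leaves and internodes on MS with 2 mg/L BA or TDZ, initially in darkness. Then find the lowest kanamycin dose that blocks shoots, testing 0 to 100 mg/L.

Use EHA105 carrying nptII and intron-containing GUS, so bacteria won't stain. Soak 100 explants for 20 minutes at OD600 0.5 with 100 µM acetosyringone, blot, and coculture for three dark days at 22°C. Move to regeneration medium with kanamycin and 300 mg/L timentin, transferring fortnightly. Stain a few early to check delivery.

Root shoots on kanamycin and confirm by staining and PCR. Unlike colonies, shoots can be mosaic, so regenerate patchy ones again from leaves.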